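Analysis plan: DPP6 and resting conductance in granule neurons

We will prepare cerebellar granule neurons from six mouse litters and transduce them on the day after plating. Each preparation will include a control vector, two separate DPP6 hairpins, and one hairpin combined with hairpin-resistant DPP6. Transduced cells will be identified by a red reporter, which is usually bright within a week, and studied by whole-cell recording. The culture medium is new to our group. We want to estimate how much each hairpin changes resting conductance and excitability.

1. We will target days 14–18 from plating, because culture age strongly affects the answer. At days 8–10 these neurons are still changing electrically, and knockdown alters conductance much less than after they stabilise. Neither same-day controls nor capacitance normalisation can restore that undeveloped effect. Feeding and spare coverslips will be arranged to last through day 18, and any shortage of cells will be met with extra preparations.

2. We will confirm maturity before the main comparison. Controls must fire strongly and repetitively without sodium channel blockers, and their resting potential and input resistance must no longer trend across days. Because our medium is unfamiliar, we will pilot control and knockdown cells near days 10, 14 and 18, then fix the window.

3. All conditions will be interleaved within that window. We will calculate G = ΔI/ΔV from small steps near rest and record capacitance, resting potential and threshold current. Differences from control will be calculated within each preparation and then averaged.

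4. We will check for the expected depolarisation, higher input resistance, lower threshold current and unchanged capacitance. Two effective hairpins may tie near a conductance floor, which we will estimate from our own cells.

5. We will test specificity. The control-minus-knockdown current should rectify outwardly and reverse near the potassium equilibrium potential. Knockdown should remove the resting conductance's sensitivity to pH 6.0, zinc or muscarine, consistent with loss of a TASK-3-like current. Acid block will be judged by conductance, since low pH also blocks sodium channels and confounds threshold. Hairpin-resistant DPP6 should restore resting properties.

The timing is based on a qualitative observation from a single laboratory, so the size of the early underestimate is unknown. That observation does not separate maturation from longer hairpin exposure, and our conclusions will apply only to the ages recorded.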